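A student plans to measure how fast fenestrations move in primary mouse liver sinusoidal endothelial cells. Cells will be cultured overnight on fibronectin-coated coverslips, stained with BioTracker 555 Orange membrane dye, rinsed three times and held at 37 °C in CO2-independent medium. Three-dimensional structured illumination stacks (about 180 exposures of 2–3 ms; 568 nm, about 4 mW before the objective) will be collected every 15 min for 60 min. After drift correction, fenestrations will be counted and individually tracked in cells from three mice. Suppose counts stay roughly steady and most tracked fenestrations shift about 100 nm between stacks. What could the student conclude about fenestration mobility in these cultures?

Tracking reports normal mobility only if imaging leaves the cells undisturbed. Assuming a field about 50 µm across, 4 mW gives roughly 200 W/cm² before optical losses, for about half a second per stack. That is a substantial dose, and the excited dye can generate reactive oxygen species directly in the membrane surrounding each fenestration, next to the cytoskeleton that moves it. Damage from the first stack could affect every measured interval.

Steady counts offer little reassurance, because immobilised fenestrations would also stay constant in number. A 100 nm shift is less than a typical pore's diameter and includes localisation and drift-correction error, so it could reflect nearly arrested pores. The student should compare lower light doses and an antioxidant such as N-acetylcysteine, using fixed cells to establish the tracking error.

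For now, the student can report an apparent displacement of about 7 nm per minute in stained, illuminated cells. This may substantially underestimate mobility in the undisturbed cultures.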